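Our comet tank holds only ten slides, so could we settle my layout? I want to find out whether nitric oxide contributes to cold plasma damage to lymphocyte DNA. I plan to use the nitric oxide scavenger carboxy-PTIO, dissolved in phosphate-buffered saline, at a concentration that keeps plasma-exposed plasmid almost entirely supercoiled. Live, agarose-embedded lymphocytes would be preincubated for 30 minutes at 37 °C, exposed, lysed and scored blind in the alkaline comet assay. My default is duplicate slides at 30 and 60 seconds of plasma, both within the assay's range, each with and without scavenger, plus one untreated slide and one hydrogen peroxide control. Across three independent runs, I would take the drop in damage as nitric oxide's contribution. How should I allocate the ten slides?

Both exposures are within range, and you have blind scoring and independent runs, so I'm happy with the measurement. What I'm wondering about is the subtraction, which assumes that carboxy-PTIO removes nitric oxide and does nothing else.

Does the plasmid result establish that? It shows protection of naked DNA, but a plasmid has no metabolism to disturb. Your lymphocytes will spend half an hour at 37 °C with a redox-active radical, which they can reduce and which might cause strand breaks through cellular stress, although results on this are mixed, and in some cells and assays it appears harmless or even protective. Suppose it added fifteen points of tail DNA while preventing fifteen from plasma. You would conclude that nitric oxide did nothing, and since every scavenger slide also gets plasma, you couldn't see the mistake. So we need scavenger alone, with an equally well measured baseline.

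Then there's how complete that protection was. Nitric oxide itself is poor at nicking DNA, and plasma also makes hydroxyl radicals and other oxidants. Near-total protection makes me suspect that this concentration intercepts some of those too. The scavenger also converts nitric oxide into nitrogen dioxide, which is itself reactive. Could we check specificity cheaply? Adding scavenger to a second peroxide slide would help, because protection there would point to effects beyond removing plasma-derived nitric oxide, although no protection wouldn't prove selectivity.

Where do we find the room? We could give up duplicates or one exposure time. You're after a difference between differences, so I'd keep the duplicates. Sixty seconds should give more signal, but any scavenger damage on top could push it towards saturation. Thirty is already within range and leaves more headroom.

So in each of the three runs, use two untreated slides, two with scavenger alone, two with 30 seconds of plasma, two with that exposure plus scavenger, one with peroxide and one with peroxide plus scavenger, all sharing the same buffer and preincubation. Compare the plasma-induced increase over each matching baseline, taking the run as your replicate. If scavenger alone causes substantial damage, that subtraction is unreliable and the concentration needs lowering. Otherwise, report any reduction as carboxy-PTIO-sensitive damage, which, if peroxide damage is unaffected, supports a role for nitric oxide without measuring its share.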